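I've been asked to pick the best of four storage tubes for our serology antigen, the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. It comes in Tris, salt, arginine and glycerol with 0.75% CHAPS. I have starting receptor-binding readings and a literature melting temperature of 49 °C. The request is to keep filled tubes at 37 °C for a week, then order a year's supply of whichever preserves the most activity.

Before I compare tubes, the antigen has to start out folded in them. That 49 °C applies without detergent. In 0.75% CHAPS the midpoint is near 37 °C, so about half would unfold immediately, and I might simply select the plastic that holds on to the least denatured protein.

I'll plan on 25 °C and confirm it by scanning tryptophan fluorescence from 20 to 95 °C in our formulation, with and without CHAPS. The steepest point of the first transition in barycentric mean wavelength gives the midpoint. My hold goes 10–12 °C below that, and below where the curve leaves its baseline.

I want that control because CHAPS is only the likely cause of the gap. Reports on other proteins are mixed, with detergents shifting melting in either direction, so any other antigen will need its own scan.

Then I'll compare binding from each tube with a −70 °C reference on days 0, 1, 3 and 7. If all four drop early, I'll question the temperature before ordering anything.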